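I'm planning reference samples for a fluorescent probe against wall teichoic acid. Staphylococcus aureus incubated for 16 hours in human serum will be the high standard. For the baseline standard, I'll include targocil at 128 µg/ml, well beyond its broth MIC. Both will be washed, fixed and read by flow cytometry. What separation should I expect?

Your baseline is defined by what a drug ought to do, judging from its performance elsewhere. Organisms are frequently less sensitive in lifelike conditions than in culture. Heartworm larvae from animals, for instance, keep swimming at doses that paralyse cultured ones, which are probably weaker. If your serum cells similarly escape inhibition, the standards will lie too close together, and you might reject a good probe.

Expect that narrowing here. Serum roughly doubles the polymer, and targocil at your dose leaves the D-alanylated form above broth levels, for reasons still unknown. Inhibitors of the first enzyme, TarO, prevent the increase.

Make separate baseline samples with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, present throughout. Existing polymer remains, so expect about a twofold difference in content, which fluorescence may not track exactly. Before fixing, extract equal cell numbers, quantify the polymer on an alcian blue stained native gel beside a broth control, and assign your standards those measured values.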